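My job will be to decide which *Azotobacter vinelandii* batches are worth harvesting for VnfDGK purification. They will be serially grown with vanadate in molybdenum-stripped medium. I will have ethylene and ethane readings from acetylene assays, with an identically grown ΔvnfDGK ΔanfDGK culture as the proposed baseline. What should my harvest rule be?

Requiring batches to beat that baseline could discard good cells, because the starved mutant makes both gases at about parental rates.

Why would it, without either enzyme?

It accumulates abundant NifDK. That protein might take up the vanadium cofactor, but this is unproven, and trace Mo could contribute.

I will compare mutant and parent in our medium, with and without 1 µM Mo, keeping the baseline only if the depleted mutant matches cell-free blanks while the parent is active. Since ethane cannot identify my protein, I will harvest active batches whose immunoblots show VnfK and VnfG.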